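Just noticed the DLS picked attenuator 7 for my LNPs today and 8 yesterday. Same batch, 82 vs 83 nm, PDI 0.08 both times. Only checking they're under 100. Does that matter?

No, it doesn't matter. At 82 and 83 nm with a PDI of 0.08, your readings agree and the batch is comfortably under 100 nm.

The instrument picks the attenuator to keep the count rate in the detector's working range. A one-step change is routine and can come from a slightly different dilution, a different cuvette, or a signal near the boundary between settings. Size is calculated from how fast the scattered light fluctuates, so the change doesn't shift your result.

Leave it on automatic and record the batch as passing. There's no need to rerun it.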